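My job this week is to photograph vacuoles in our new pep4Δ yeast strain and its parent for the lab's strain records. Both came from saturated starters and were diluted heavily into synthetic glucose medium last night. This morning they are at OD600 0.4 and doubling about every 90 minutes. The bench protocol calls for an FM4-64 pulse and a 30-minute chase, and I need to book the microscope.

A hydrolase mutant makes me stop and consider the chase. In early stationary phase, dye delivery slows enough that wild type needs about 3 hours, and pep4Δ is often still incompletely labelled by then. My cultures, though, are at low density and doubling steadily, several generations past their starters. They are in log phase, so that delay does not apply. I will pulse, wash and chase both strains for 30 minutes as written, book the microscope for straight afterwards, and make my usual check of the rims against transmitted light.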